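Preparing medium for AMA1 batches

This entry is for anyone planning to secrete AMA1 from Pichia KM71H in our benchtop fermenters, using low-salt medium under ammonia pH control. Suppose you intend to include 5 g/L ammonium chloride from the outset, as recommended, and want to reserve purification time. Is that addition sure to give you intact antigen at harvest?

No. It is a likely contributor to a process that works as a whole.

1. Copy the entire medium, since trace metals may matter too. Combine the supplement with roughly one-fifth salts, EDTA and reduced copper and cobalt, at pH 6 and 30°C.
2. Induce at OD600 220 to 240, allow 4 to 6 hours for adaptation, then hold methanol near 0.07% v/v for 12 to 16 hours. Denser or longer runs need their own check.
3. Take ammonium readings and reducing gel samples every few hours in your pilot. Unsupplemented cultures can abruptly lose all their AMA1, and a harvest sample would disguise any such loss as weak expression.
4. To learn whether the supplement helps, run unsupplemented and 5.5 g/L sodium chloride cultures alongside. If the unsupplemented one loses product, rescue by ammonium chloride alone implicates ammonium, rescue by both suggests salt, and no rescue suggests another cause.
5. Size the batch for about twice the intact antigen you need, because around half of the purified protein will still be clipped.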